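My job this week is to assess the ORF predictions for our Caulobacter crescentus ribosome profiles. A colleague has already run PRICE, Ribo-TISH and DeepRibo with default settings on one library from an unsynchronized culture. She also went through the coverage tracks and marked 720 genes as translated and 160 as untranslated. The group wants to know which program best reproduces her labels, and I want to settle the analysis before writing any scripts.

The definition of "found" will probably matter more than anything else I choose. Ribo-TISH and PRICE were developed on eukaryotes and often return short stretches inside bacterial genes, perhaps partly because triplet periodicity is weak. If I accept any overlap, I could overstate sensitivity by something like tenfold. Matching stops won't rescue me, since an in-frame stretch ends exactly where its gene does. That is an argument from geometry, but I can check it against our calls.

First, I will put the labels and predictions into BED files with coding-region coordinates. A gene counts when one call spans at least 70% of it and it spans at least 70% of that call:

`bedtools intersect -u -s -f 0.7 -r -a positives.bed -b predicted.bed | wc -l`

The `-f 0.7` excludes fragments, `-r` excludes overlong calls, `-s` enforces the strand, and `-u` prevents counting a gene twice. Dividing by 720 gives sensitivity.

Second, I will rerun with `-f 0.01`, which asks whether anything was called there, and `-f 0.9`, which demands almost the right length. I will report all three and lead with 70%. It is only a convention, but it allows moderate disagreement about starts.

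Third, I will compare the values for each program. If they barely move, its lengths are probably fine. If they plunge, I will browse the genes that pass only at 1%, looking for nested pieces or overlapping neighbors.

Fourth, I care about frame, which overlap ignores, so I will also check that the overlapping call shares the gene's stop.

Fifth, I will put the 160 untranslated genes through the same rule and take the unmatched fraction as specificity. A program could look very sensitive simply by calling nearly everything. Calls outside the labeled genes stay unscored, because their status is unknown.

With one library and one person's labels, my ranking will be provisional. It also won't validate exact starts or real internal ORFs. Those need evidence such as initiation-site profiling.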